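A microbiologist would naturally assume that a mutant which fails in broth cannot grow there. Yet one Bordetella bronchiseptica respiratory mutant fails when transferred from blood agar, and grows well after a passage on solidified broth.

Likewise, protein-producing yeast cultures at steady state seem interchangeable. However, those kept waiting longer in slow continuous culture can survive less well, and need more maintenance sugar, once their growth is brought almost to a halt.

Neither mechanism is known, but both outcomes depend on the preceding conditions.

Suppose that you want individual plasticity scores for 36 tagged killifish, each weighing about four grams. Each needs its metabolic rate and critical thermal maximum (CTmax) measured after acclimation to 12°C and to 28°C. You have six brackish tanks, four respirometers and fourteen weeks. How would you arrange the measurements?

One treatment must precede the other, so its effects may survive into the next test.

| Subject | Earlier condition | False conclusion |
|---|---|---|
| Bacterium | Blood agar | It cannot grow in broth. |
| Yeast | Long holding | The strain is frail. |
| Fish | Warm phase | Its CTmax is less plastic, and its metabolism more so. |

Killifish acclimated and tested warm show about 1°C higher CTmax and lower metabolism even after four cold weeks. Prior cold leaves no detectable mark on warm readings, so counterbalancing cannot remove the error.

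Schedule four weeks cold and then four warm, with constant-temperature controls. If both orders are required, try six to eight weeks for the warm-to-cold leg, and estimate order effects at each temperature separately.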